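The compound PIR3.5 is meant to reveal how much killing by the kinase inhibitor IPA-3 is nonspecific. Yet in certain leukemia lines this control kills more cells than the inhibitor, and nobody knows why. Subtract it, and the inhibitor appears protective.

A disabled version of a neuron-silencing protein is meant to represent normal behaviour in flies. It can itself blunt pheromone attraction, perhaps by indirect toxicity, making the silenced animals' deficit look smaller. Both references produce some of the outcome under test.

**Exercise**

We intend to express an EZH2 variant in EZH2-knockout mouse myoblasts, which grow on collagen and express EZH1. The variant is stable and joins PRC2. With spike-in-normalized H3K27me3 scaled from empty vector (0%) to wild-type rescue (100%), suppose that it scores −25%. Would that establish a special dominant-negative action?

**Solution**

The comparator is itself a drastic intervention, and an active comparator can reverse an apparent effect. Empty vector stands where PIR3.5 and the disabled silencer stood. If it lies 20% of the way from dead enzyme to wild type, any ordinary inactive variant scores −25%, so the claim is unsupported.

In one leukemia line, EZH2 loss elevates EZH1, probably sustaining methylation, while working and dead EZH2 both lower it again. Suspect this in myoblasts. Add an active-site-dead rescue, confirm equal expression and assembly, blot EZH1, and reset 0% to that arm. A merely inactive variant should now score about zero, with empty vector above it.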